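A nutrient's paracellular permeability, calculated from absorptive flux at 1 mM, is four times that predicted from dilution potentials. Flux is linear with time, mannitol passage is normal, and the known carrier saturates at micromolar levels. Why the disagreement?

Most likely, much of your flux is transcellular. Dilution potentials mainly report junctional permeability, whereas absorptive flux counts every route. Normal mannitol passage argues against damage, and linearity with time only shows a steady state.

I would consider these causes, in order:

1. Carriers contribute at 1 mM. A saturated carrier still runs at its maximum rate, and a second, low-affinity system can look like diffusion. Compare the known carrier's capacity with the excess, then fit saturable and linear components from about 0.01 to 10 mM, solubility permitting.
2. The prediction is too low. Scaling from NaCl can misrepresent the nutrient's size and charge. Measure potentials with its own salt if possible, correcting for liquid junction potentials, activities and ionisation at your pH.
3. Voltage or water absorption is driving extra flux. Clamp to 0 mV with matched buffers and no apical glucose.
4. If you use a tracer, the label may be crossing as a metabolite or impurity. Check the receiver fluid chromatographically.

The quickest test is to measure both directions at 0 mV with 1 mM on each side. If secretory flux matches the prediction, the excess is almost certainly transcellular. If both are high, add excess competing substrate, since facilitated transport can be symmetrical. Should that remain ambiguous, clamp at several voltages within ±20 mV and estimate paracellular permeability from the voltage-dependent component.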